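How much can a silent system produce? A plasmid built for T7 polymerase ought to be idle in bacteria lacking that enzyme. Yet a high-copy version can make more of a scarce protein than the cell's own gene does, possibly because host polymerase transcribes it.

People adapting to a rotated cursor are likewise assumed to abandon deliberate aiming on request. A fraction probably persists. Because they aim more when relearning the task, that fraction can masquerade as better unconscious learning. The mechanisms differ, but each "off" seems to leave something that a large source makes visible.

Exercise.

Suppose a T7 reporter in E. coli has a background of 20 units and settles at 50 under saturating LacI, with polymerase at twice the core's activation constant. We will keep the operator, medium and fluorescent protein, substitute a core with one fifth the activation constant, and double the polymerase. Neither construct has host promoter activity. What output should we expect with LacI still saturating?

Solution. LacI is like the request to stop aiming, and transcriptional drive is like the strength of the strategy. Raising drive should enlarge the remainder, so answering 20 or 50 would overstate how tightly the new promoter shuts.

The linear scaling is an empirical fact about these promoters. Write drive as x = T/K_A, polymerase level over activation constant, and use

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

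Here β is background, α the maximum, and m a fitted exponent, about 1.3 for T7. Saturating repressor R eliminates the fraction but leaves δx. Initially x = 2, so δ = (50 − 20)/2 = 15. Since δ, K_R and n belong to the repressor and operator, they carry over. The new x is 20, so expect about 20 + 15 × 20 = 320 units. Confirm by raising LacI further, which should leave that plateau unchanged.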